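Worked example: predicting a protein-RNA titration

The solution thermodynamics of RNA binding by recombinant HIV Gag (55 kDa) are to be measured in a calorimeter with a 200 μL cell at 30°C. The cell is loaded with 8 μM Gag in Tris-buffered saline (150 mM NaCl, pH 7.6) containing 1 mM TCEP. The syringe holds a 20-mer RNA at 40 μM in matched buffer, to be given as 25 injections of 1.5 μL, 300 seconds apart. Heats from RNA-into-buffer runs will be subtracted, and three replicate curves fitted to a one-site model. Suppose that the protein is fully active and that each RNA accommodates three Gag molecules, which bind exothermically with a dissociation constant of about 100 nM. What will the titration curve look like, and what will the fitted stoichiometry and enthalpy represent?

The cell holds 1.6 nmol of Gag, enough to occupy about 0.53 nmol of RNA. Each injection supplies 0.06 nmol, so equivalence falls near the ninth. Protein concentration is roughly 80 times the dissociation constant, giving a well-defined transition.

Besides acting as a ligand, RNA can scaffold Gag assembly. Particle formation would matter if it recruited a substantial fraction of the protein. However, a 20-mer holding three molecules is a minimal scaffold, Gag is below 0.5 mg/mL, salt is physiological, and no assembly cofactor such as inositol hexakisphosphate is present. Small complexes are the likelier product, although slow peak tails or turbidity would warrant a light-scattering check.

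Tris has a large ionisation heat, so any proton exchange on binding could shift the enthalpy by several kcal/mol without moving the equivalence point. TCEP keeps the zinc-finger cysteines reduced and should otherwise contribute little.

The curve should therefore show similar exothermic peaks initially, a sigmoidal decline around injection nine, and near-zero corrected heats well before the final RNA:Gag ratio of about one. The fitted stoichiometry will be about 0.33 RNA per Gag. The enthalpy will be the apparent value per mole of RNA binding three Gags, including accompanying protein contacts and buffer effects, and one third of it gives the average per Gag.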